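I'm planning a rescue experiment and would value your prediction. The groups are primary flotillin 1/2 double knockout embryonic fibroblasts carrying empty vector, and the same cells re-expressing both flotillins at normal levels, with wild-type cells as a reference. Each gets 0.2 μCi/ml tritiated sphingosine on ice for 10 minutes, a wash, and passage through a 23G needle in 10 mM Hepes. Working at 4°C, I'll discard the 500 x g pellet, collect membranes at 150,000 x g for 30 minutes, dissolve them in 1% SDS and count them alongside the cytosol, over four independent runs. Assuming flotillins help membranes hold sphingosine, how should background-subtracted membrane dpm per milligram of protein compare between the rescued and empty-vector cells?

Sphingosine is a greasy amine that enters bilayers unaided, so I would first ask whether it could redistribute once you break the cells into dilute Hepes. Some will, and flotillin-independent partitioning will give the knockout a substantial signal. However, your tracer is only roughly 10 nM at a typical specific activity, so it is unlikely to swamp flotillin-dependent retention, and the flotillins stay with the pelleted membranes. Ice also limits phosphorylation and acylation. Redistribution could narrow the difference, but has no evident reason to reverse it.

The tracer also sticks to syringes and tubes, and some leaves with the 500 x g pellet. These losses would have to differ consistently between two derivatives of the same cells, which is unlikely with similar cell numbers and breakage. Your cytosol counts will help show whether overall recovery differs.

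Finally, 1% SDS disrupts a standard Bradford assay, so use BCA with SDS-matched standards. It should cause little trouble in an aqueous-compatible scintillant.

On your assumption, the rescued cells should give higher membrane dpm per milligram than the empty-vector cells, approaching wild type. Expect the knockout to retain considerable label, with the size of the gap left for the experiment to establish.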